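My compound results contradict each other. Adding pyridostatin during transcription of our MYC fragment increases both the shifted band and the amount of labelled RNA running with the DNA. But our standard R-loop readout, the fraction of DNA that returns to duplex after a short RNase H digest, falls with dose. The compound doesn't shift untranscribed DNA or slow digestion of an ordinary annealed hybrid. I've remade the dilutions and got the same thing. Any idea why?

Your results probably agree. Pyridostatin stabilises G-quadruplexes, and one on the displaced G-rich MYC strand would favour R-loops, but can also make them partly resist a short RNase H digest and hinder reannealing afterwards. Your readout requires digestion and duplex closure, so it can fall even as R-loops increase. Neither control tests this, because neither has a displaced strand. Resistance varies with template and enzyme, so check that it applies with your compound.

RNA could also stay bound, protected in a drug-stabilised quadruplex of its own or one shared with the DNA.

Follow both the RNA label and the DNA through an RNase H time course, say 5, 15 and 60 minutes at 37 °C. If the RNA leaves but the DNA stays shifted, the DNA is trapped in a folded state. If both persist, the RNA is protected, and eventual clearance means that your usual digest is too short. Also add pyridostatin after transcription, just before digestion. If recovery still falls, the drug affects the readout independently of R-loop formation. A template with disrupted G-runs, or made with 7-deaza-dGTP, should lose much of the effect if DNA quadruplexes are responsible.

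For the dose response, quantify the shifted fraction of DNA in the undigested lane. Count bands that vanish when ITP plus GMP replaces GTP and run above a quadruplex-only marker (untranscribed template slowly cooled from 95 °C in 100 mM KCl and 40% PEG-200). Check comigrating RNA per unit of DNA and total RNA yield alongside, and report return to duplex separately as a measure of reversibility.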